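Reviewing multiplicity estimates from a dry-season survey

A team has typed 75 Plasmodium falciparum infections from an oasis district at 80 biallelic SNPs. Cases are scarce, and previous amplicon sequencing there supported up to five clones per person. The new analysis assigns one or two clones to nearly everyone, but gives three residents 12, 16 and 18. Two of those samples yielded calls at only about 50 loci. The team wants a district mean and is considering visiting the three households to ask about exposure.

Many unrelated clones in one sample produce many heterozygous calls. For m clones, the expected fraction is the average of 1 − p^m − (1 − p)^m across called loci, with p the allele frequency. At p = 0.3, just three clones give 63%.

Diagnosis: Compare that expectation with the three residents' calls before arranging visits. If heterozygous calls are scarce, suspect the fit. Given a high maxCOI at low transmission, THE REAL McCOIL's categorical method can assign many clones to a sample containing one. Extensive missingness is a warning sign, as is having more minor-allele than major-allele calls.

Correction: Refit all 75 samples with maxCOI at 5, as the amplicon data justify, and M0 at 2. Recalculate the mean from this fit, because even three inflated values shift it substantially.

Follow-up: The benefit has been shown only in simulations with known maxima, so also try caps of 8 and 12 and other starting values. Estimates that climb without heterozygosity are artifacts. If samples at 5 show heterozygosity consistent with more clones, adopt a higher cap.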